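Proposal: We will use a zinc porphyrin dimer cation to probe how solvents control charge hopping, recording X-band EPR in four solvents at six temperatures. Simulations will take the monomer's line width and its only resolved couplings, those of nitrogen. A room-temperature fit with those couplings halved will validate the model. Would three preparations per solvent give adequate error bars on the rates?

Review: Every replicate would inherit a property measured on one unit and assumed unchanged in a pair. If such an input is wrong, the fit moves whatever is free to make up the difference. Flavoprotein radicals are undercounted this way when a binding partner lowers their absorbance but the fit uses spectra of the separate proteins.

Your borrowed width includes unresolved proton couplings, whose contribution hopping narrows by up to √2. The simulations should therefore be too broad, giving poor fits or inflated rates, however closely the preparations agree.

The proposed validation shows neither that protons are negligible nor that exchange is in the fast limit. It can pass while nitrogen-only exchange simulations fail, probably because proton narrowing cancels the broadening from finite hopping.

Before budgeting replicates, book frozen-solution proton ENDOR of the dimer and a monomer bearing the linker. If the spectra match, simulate them and exchange the largest isotropic proton couplings alongside nitrogen. For each solvent and temperature, refit the monomer's residual width with that model at negligible exchange. Then fix the width and fit only the dimer's rate.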